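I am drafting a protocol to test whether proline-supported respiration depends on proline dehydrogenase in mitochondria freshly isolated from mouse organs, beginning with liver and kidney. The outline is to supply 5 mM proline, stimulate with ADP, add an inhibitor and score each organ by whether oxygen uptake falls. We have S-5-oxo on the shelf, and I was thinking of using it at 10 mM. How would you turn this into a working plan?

Make tetrahydro-2-furoic acid (THFA) your first inhibitor. It suppresses proline respiration in both of your starting organs. With your outline, S-5-oxo would score liver as positive and kidney as negative, even though both rely on the enzyme. That discrepancy has no established explanation.

Record at 37 °C with 5 mM proline and 2 mM ADP, adding no glutamate, malate or succinate to confuse the signal. Raise THFA stepwise to 10 mM while a parallel sample receives vehicle. Give another sample succinate as its only fuel and the same THFA doses, to reveal any general suppression of respiration.

Next, write in a rule for organs that do not respond, since THFA's success in liver and kidney is no guarantee elsewhere. For each such organ, measure proline dehydrogenase activity directly in the presence and absence of inhibitor. Score a result against enzyme dependence only when respiration persists despite nearly complete enzyme inhibition under matching conditions. Order THFA before you begin, and enter any unverified negative as unresolved.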